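# Track neutrophils around thrombi while whole blood keeps flowing

When imaging live leukocyte migration around thrombi, it is tempting to wash out the blood or stop the pump for clearer pictures. Doing so can remove the behavior you want to measure. In hirudinated human blood flowing over collagen at low shear, healthy neutrophils crawl preferentially upstream and usually stay near thrombi. After ten minutes of perfusion, washing out the blood at 200 s⁻¹ or stopping flow slows them and removes the upstream bias. Healthy cells could then be mistaken for defective ones.

The cells probably climb plumes of attractant that flow carries downstream from thrombi. One possible explanation for the lost bias is that these plumes fade without fresh blood. Another is that the cells need shear force, which stopping removes, or plasma factors, which buffer removes. The cause of the slowing is unclear. A buffer wash removes blood cells and plasma and lowers shear stress all at once, so copy the whole working setup before varying its parts.

Coat with fibrillar type I collagen at 0.2 mg/mL for 90 minutes at 37 °C. Anticoagulate with hirudin at 525 ATU/mL, and add dyes directly to the blood so that imaging needs no wash. Perfuse whole blood at a wall shear rate of 100 s⁻¹ throughout tracking. Upstream movement persists at 200 s⁻¹, but fewer donors show clear thrombus-directed movement. Most cells move downstream at 300 s⁻¹. Alongside speed, measure angle to the flow and distance to the nearest thrombus, comparing distances with random tracks matched in length and speed. Expect clear proximity to thrombi in most healthy donors, but not all.

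If you need a buffer or plasma wash, check it first with a few healthy donors. Run each donor's blood in two channels at the same shear rate, and confirm an upstream bias. At ten minutes, switch one to your wash fluid and the other to more whole blood, then compare speed and direction at matched times. If only the washed cells decline, keep the blood. If both decline, suspect elapsed time or the switch itself. If neither declines, washing is acceptable for that window.

Don't assume that this effect carries over to older thrombi, blood with active thrombin, endothelium, imposed gradients or living vessels. This warning concerns live movement, not washes for fixation and endpoint staining.

When movement around thrombi is the readout, keep whole blood flowing at 100 s⁻¹ unless your own check shows that washing preserves both speed and direction.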